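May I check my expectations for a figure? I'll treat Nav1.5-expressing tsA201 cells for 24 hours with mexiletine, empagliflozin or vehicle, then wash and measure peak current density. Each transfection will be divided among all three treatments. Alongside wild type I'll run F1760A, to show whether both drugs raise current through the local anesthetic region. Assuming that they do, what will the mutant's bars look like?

Uneven transfection often spoils density comparisons, but sharing each batch among treatments protects you there.

My concern is that a single substitution, known for disrupting fast inhibition, must report on the slow effects of two differently sized molecules. Contacts can vary with both the ligand and the protein's conformation, so compounds sharing a region may respond differently to the same mutation.

Expect mexiletine to raise F1760A current clearly. Empagliflozin may give a moderate, inconclusive increase, perhaps because larger drugs can touch both F1760 and Y1767. Readers could wrongly infer that the drugs use separate sites, or that neither needs this region.

Build the figure around Y1767A. Although F1760 dominates acute block, it is Y1767A that abolishes enhancement by both drugs. Use 100 µM mexiletine, keep your split transfections, and plot each construct's drug-to-vehicle ratio, testing the construct-by-treatment interaction. Both wild-type bars should exceed one and both Y1767A bars should lie near one, which would support a shared binding requirement without proving it.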